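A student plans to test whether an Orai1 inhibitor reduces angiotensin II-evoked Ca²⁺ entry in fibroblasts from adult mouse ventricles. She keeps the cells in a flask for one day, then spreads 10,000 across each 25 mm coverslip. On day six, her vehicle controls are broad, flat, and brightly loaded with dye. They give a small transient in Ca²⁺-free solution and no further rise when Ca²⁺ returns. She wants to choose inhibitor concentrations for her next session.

**Question 1. Why is it too early to choose concentrations?**

Her controls have no entry to inhibit. She seeded about 20 cells/mm², and sparse growth on glass yields myofibroblast-like cells with weaker release and little or no entry.

**Question 2. How can she correct this without more cells?**

She should shrink the wetted area, πd²/4, to exceed about 300 attached cells/mm². She places 10,000 pre-plated cells in 10 µL on dry glass, where a 6 mm drop gives about 350 cells/mm² if all attach. After one to two humidified hours, she gently adds 1–2 mL of medium. She substitutes 0.01% bovine serum albumin for serum at least 24 hours before imaging cells inside the patch.

**Question 3. What shows that the new cultures are suitable?**

Nuclear counts should match across groups of equal age, and a parallel coverslip should be largely negative for α-smooth muscle actin. Controls should show release with 100 nM angiotensin II, then sustained entry when 2 mM Ca²⁺ returns. These checks matter because the density target is approximate and has little evidence behind it.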